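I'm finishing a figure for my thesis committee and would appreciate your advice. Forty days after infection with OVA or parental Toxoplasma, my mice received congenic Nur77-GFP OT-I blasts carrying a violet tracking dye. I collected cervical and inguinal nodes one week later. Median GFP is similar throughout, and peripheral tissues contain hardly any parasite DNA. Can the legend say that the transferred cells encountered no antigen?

Hold that legend until you have plotted division. Week-old transfers of blasts can give flat GFP while dye dilution is around fivefold greater with antigen. Support for this is still narrow, so examine your own files.

Gate on the congenic marker and plot the percentage of donors that have completely lost violet, using host CD8 cells as the boundary. Subtract the parental average from the OVA average at each site. An excess that holds across repeats means antigen was recognised. Treat inguinal nodes as test samples too, since they can be equally positive despite your low PCR signal.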